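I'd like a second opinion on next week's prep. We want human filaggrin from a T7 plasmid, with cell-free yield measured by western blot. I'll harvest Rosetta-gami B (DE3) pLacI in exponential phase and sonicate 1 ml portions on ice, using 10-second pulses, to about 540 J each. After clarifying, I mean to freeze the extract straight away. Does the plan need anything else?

Your plan is sound. An extra run-off step, meaning an hour at 37°C followed by another spin, improves yield when lysate has been over-sonicated at around 1,070 J/ml. You will deliver half that energy, so there is nothing to salvage. For filaggrin in this strain, about 540 J/ml without run-off is the preparation that yields best. Keep the tubes on ice, stop when each reaches about 540 J, and clarify. Then aliquot the supernatant and freeze it directly, as you intended.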